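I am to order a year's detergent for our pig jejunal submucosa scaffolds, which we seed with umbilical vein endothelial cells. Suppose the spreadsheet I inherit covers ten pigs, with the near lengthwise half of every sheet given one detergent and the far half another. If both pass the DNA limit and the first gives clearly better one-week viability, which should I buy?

Most people would buy the winner, since ten paired animals look convincing. But I notice that detergent always coincides with side. This tissue has neighboring smooth and wrinkled regions, and endothelial cells can fare much better on the smooth one despite matching DNA and histology checks. Ten pigs could be one bias repeated ten times.

I'll check photographs or offcuts. Unless both halves came from one region, I'll hold the order, randomize both detergents within each pig and region, and buy whichever wins on day 7 in the region we use.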